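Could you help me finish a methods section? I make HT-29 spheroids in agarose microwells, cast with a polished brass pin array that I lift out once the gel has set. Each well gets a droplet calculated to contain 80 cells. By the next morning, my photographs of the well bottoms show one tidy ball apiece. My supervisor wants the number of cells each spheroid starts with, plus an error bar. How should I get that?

The natural first move is to recount the suspension and quote 80 with your pipetting error. That gives only an upper bound. Withdrawing pins, even polished ones, can roughen agarose enough to snag cells that cannot adhere to it. A tenth to a half may stay on the walls, most for days, while the rest form your tidy ball. That range is poorly established, so measure your own loss.

1. Keep the suspension stirred and count about ten test droplets.
2. Fix a starting time. At that time, image several wells from each casting batch, focusing from rim to floor. Fluorescently labeled cells in spare wells are easiest to spot.
3. Subtract the cells outside each aggregate from the mean delivered. Divide this starting number by the mean delivered to get the collected fraction.
4. Confirm with nuclear counts in a few aggregates before much division occurs.

Report seeded and starting numbers separately, with standard deviation, well count and time. If the walls prove clear and essentially every cell has joined, the delivered count will serve.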